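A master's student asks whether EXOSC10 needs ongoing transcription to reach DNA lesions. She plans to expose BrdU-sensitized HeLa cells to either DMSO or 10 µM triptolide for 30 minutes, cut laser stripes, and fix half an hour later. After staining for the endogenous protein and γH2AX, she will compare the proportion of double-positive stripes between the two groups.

Question 1. Why might even her DMSO control look negative?

Answer. EXOSC10 is packed into nucleoli, whose brightness makes genuine stripes difficult to recognize.

Question 2. What should she change?

Answer. Both groups should receive 40 nM actinomycin D, starting one hour before the laser. Polymerase I inhibition moves EXOSC10 into the nucleoplasm. She should confirm comparable redistribution in unirradiated cells.

Question 3. Would 8 µM work better?

Answer. No. That concentration also inhibits polymerase II and impairs recruitment, so her control would lose the very transcription she is testing.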